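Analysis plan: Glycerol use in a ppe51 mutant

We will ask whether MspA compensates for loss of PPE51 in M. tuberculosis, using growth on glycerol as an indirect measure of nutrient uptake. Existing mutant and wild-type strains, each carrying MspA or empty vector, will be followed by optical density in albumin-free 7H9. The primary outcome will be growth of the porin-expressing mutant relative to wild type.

Before scoring compensation, compare all strains with and without added zinc and copper, matching antibiotics. Either metal at its 7H9 concentration, but not iron, inhibits an MspA-expressing M. tuberculosis ESX-5 knockdown. That strain lags on albumin-free glycerol even unrepressed, while wild type with MspA grows normally. A healthy control or copper omission alone could therefore miss a similar sensitivity, which our mutant may or may not have.

If the metals selectively delay the porin-expressing mutant, we will omit both and score against wild type in that medium. Otherwise, we will retain standard 7H9.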